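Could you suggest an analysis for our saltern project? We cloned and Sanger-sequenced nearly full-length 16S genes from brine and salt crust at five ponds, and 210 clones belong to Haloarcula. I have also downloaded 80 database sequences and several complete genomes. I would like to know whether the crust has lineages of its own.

Haloarcula genomes can hold very different 16S copies, so a pooled tree may split one organism into apparent crust and brine lineages. Align everything with the individual genomic copies, and find blocks that distinguish copies within strains and recur across strains. Use these to type both clones and downloads, setting ambiguous sequences aside. For each well-represented type, realign and build maximum-likelihood, parsimony, and Bayesian trees. These can still conflict widely, so claim a crust lineage only if it appears in all three, preferably with members from several ponds.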